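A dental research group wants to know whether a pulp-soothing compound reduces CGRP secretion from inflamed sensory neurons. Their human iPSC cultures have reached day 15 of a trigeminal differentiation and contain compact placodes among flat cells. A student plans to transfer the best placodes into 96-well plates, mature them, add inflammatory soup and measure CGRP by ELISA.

**1. Will the transferred placodes give suitable neurons?**

They probably will not. The flat cells appear to provide a signal that maintains peptidergic identity. Placodes grown without them lose CGRP and become non-peptidergic, leaving the compound little secretion to reduce.

**2. How should the student passage the cultures?**

She should carry every cell forward. She lifts the entire dish with Accutase, dissociates it gently to single cells and seeds 200,000 total cells/cm² on Matrigel. The medium contains N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. A 0.32 cm² well takes 64,000 cells, although that conversion deserves a pilot at neighboring densities. The cultures then mature until at least day 55.

**3. What must she see before testing the compound?**

Neurons should stain for CGRP, and 24 hours of soup should raise release roughly three- to fivefold over vehicle. Forskolin must be equal in both conditions because it stimulates secretion. Evidence for this approach is limited, so these checks matter in her own line.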